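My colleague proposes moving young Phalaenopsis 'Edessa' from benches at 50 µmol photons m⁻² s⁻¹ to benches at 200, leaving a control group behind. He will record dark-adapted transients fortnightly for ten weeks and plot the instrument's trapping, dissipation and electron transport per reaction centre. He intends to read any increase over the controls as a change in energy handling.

The measurements are suitable, but that reading needs a check. The instrument's equations assume unconnected photosystem II units. After six to ten weeks at these intensities, estimated connectivity, or excitation sharing, can be around 50% greater in the dimmer plants. Once it is allowed for, those plants can show the higher trapping, while the other gaps can lose significance.

I would add four spreadsheet columns, using the signal at 50, 100 and 300 µs, at 2 ms (FJ) and at its highest (Fm):

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

Every flux should be multiplied by the 1 + C of its own trace. We don't know how quickly that factor shifts after a move, so he should compare it between benches at each date, matching leaf ages, and run his statistics on both versions.

Nobody can yet say that the corrected fluxes are closer to reality. I recommend proceeding, with both time courses plotted, claims limited to changes they share, and the rest identified as resting on the connectivity model.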